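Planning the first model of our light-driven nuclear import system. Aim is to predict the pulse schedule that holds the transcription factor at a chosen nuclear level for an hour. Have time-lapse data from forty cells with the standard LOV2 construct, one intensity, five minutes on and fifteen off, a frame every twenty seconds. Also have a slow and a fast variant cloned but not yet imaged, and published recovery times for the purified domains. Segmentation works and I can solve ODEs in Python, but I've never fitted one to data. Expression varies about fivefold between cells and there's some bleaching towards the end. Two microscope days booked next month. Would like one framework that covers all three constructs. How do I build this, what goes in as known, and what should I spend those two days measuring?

I'd build one two-step ODE model, with shared transport rates and a separate recovery rate for each construct. The lit fraction L follows dL/dt = a·I·(1 − L) − k·L, where I is intensity. The nuclear share of total protein follows dn/dt = (b + c·L)(1 − n) − e·n.

Treat light timing and measured compartment volumes as known. Fit k, using published recovery times only as loose priors, since temperature shifts them and a mutation's effect can be far smaller in a fusion. Calculating n from background-subtracted, volume-weighted signals largely cancels expression and bleaching, but check whether bright cells respond less, suggesting saturated transport.

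Wrap solve_ivp in scipy's least_squares, fitting log parameters and integrating each light and dark interval separately. Recover known parameters from simulated data first, then fit the mean trace, then individual cells. Expect your current data to leave activation poorly determined, and recovery hard to separate from export.

Recovery mutations can also make the switch leaky or unresponsive, so give each variant its own b and, if needed, c. This varies between fusions, so check both beside the standard construct, dark and lit, before your booking, and drop any that barely switch.

On day one, image the working constructs at three measured intensities, with pulses of roughly 2, 20 and 300 seconds and full recovery between them. Include a dark baseline and a bleaching control, and avoid blue imaging light.

Refit, then spend day two testing predicted hour-long holds at two or three levels, starting with pulses every 30 seconds. If cells vary too much, calibrate each with a test pulse or use live feedback.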